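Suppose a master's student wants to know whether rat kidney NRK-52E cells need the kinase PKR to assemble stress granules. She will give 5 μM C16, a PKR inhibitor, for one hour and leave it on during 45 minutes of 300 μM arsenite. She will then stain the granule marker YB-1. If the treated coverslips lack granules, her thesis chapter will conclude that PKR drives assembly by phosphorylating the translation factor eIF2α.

**Would empty coverslips justify her conclusion?**

No. In NRK-52E cells, this dose of C16 prevents granules while eIF2α phosphorylation stays undiminished. It also sends the nuclear proteins HuR and TIA-1 into the cytoplasm.

**What should she measure?**

She needs vehicle, C16 alone, arsenite alone and both together, all on her planned schedule. Alongside YB-1 staining, the essential measurement is a blot for phosphorylated and total eIF2α. She should also divide mean nuclear HuR intensity by mean cytoplasmic intensity. A drop against the corresponding drug-free sample shows relocation.

**How should she act on the results?**

Granule loss with intact phosphorylation cannot be credited to weaker eIF2α signaling, even if HuR stays put. Her first options then are less C16, provided it still inhibits PKR, or genetic depletion of PKR. If phosphorylation falls too, she still needs genetic confirmation.

She asks, "Will turning the dose down definitely sort this out?"

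No, neither that nor depletion is established to avoid the problem. She should start the knockdown, repeat the measurements, and base her chapter on those.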